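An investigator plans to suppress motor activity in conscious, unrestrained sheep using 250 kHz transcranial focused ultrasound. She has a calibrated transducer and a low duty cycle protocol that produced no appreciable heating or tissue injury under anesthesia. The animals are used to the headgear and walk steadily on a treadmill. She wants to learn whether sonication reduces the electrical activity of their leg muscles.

Question 1. Do her existing checks justify keeping the same intensity?

No. They address injury, and say little about what a conscious animal will tolerate. Most sheep may shake their heads or move suddenly at the old setting, even after acclimation and at a low duty cycle. Such movement also contaminates muscle recordings. The cause is unknown and need not be pain. Scalp sensation is plausible because the beam reaches the skin before the skull weakens it.

Question 2. How should she choose the dose?

She first estimates in situ spatial-peak pulse-average intensity by multiplying the free-water value by about 0.26. Multiplying again by duty cycle gives the temporal average, although a low average does not guarantee tolerance.

The essential step is to test every sheep before collecting data. She gives about ten seconds of suppressive sonication, lowers the intensity if it reacts, and retests until it remains undisturbed. Any excitatory scheme needs its own test of five bursts. She should expect many animals to finish around a third of the anesthetized setting, roughly 5 W/cm² in situ, and an occasional one near a tenth. These figures have a narrow evidence base, so she must retest if the restraint, beam path, frequency or species changes.

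Question 3. How can she tell whether the reduced dose works?

She records each final intensity and matches it in that animal's off-target control. She randomizes on-target, off-target and no-ultrasound sessions, with video to exclude unrelated movement. During steady walking, she records electromyograms on both sides and averages rectified amplitude in 30-second segments. Percentage change is 100 × (segment − baseline) / baseline. After a minute of sonication, she looks for a fall of a few percent opposite the target that recovers within a couple of minutes and is absent in controls. Stepping may look entirely normal.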